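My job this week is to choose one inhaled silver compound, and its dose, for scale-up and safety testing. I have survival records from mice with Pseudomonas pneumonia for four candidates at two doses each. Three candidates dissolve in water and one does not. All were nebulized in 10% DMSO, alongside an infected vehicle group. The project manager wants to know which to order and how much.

Records like these arise when one awkward compound sets the solvent for a whole panel. Each survival figure then reflects the drug, the solvent and whatever they do together. My sham accounts only for the solvent alone.

That could change the order entirely. With soluble silver compounds, DMSO appears able to remove most or all of the high-dose benefit, making the lower dose look better. I could buy the wrong compound for the wrong dose. The evidence is thin and the mechanism unproven, so I cannot apply a correction factor. I need a concurrent experiment.

1. I will prepare the three soluble candidates in sterile water at both doses. This matters most, because I have never seen how they perform without DMSO.
2. I will dissolve the fourth in DMSO and dilute it with water to the lowest percentage that keeps its top dose dissolved.
3. I will run an infected sham for each vehicle, adding about 1 mM phosphate buffer if the blanks need ions to nebulize.
4. I will give the soluble candidates in that DMSO vehicle only as bridging arms, ideally at both doses. If mice are scarce, I will keep the high-dose bridges, since low doses can miss the problem.
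5. I will calculate benefit as treated survival minus matching sham survival. At each dose, the interaction is benefit in DMSO minus benefit in water, with a confidence interval.
6. I will compare the shams and test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups will clear the solvent.

If the bridges differ by vehicle, I will rank compounds within vehicles and treat the final choice as one between formulations. If survival falls with dose in DMSO, I will check airway-cell cytotoxicity and consider a DMSO-free formulation before dropping that candidate. The order should wait for these answers.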